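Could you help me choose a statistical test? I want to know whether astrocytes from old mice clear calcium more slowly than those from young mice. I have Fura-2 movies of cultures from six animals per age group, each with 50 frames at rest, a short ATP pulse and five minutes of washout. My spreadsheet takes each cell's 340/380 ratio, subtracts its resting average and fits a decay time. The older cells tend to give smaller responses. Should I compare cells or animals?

Compare animals, but recalculate the decay times first. Your spreadsheet assumes that the resting ratio holds still. The 340 and 380 signals can fade at different rates, so the ratio can slide within minutes. An upward slide lengthens apparent recovery and a downward one shortens it. Small responses are distorted most, so even identical drift in both groups could create or hide an age difference.

1. Return to the movies, align them, subtract background and calculate ratios. Average over the cell-covered area to get one quiet trace per movie.

2. Fit D(t) = a·exp(−bt) to the 50 frames before ATP, letting b be positive or negative. Do not include the end of washout. Calcium may still be raised there, and you would erase some of the slow clearance you are looking for. Flag movies with spontaneous waves before ATP, since their fits are unreliable.

3. Extend the curve to the last frame and convert each cell's ratio to Rc(t) = R(t)·D(0)/D(t). You divide because fading scales the ratio. You can skip this only if the projected drift is negligible beside your smallest response.

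4. Now average each cell's corrected resting values, dropping any beyond two standard deviations, and subtract that average.

5. Find the peak A at time tp and fit the fall with A·exp[−(t − tp)/τ]. Look at the residuals. You may add a constant for a plateau, but it will not substitute for step 3.

6. Verify that baselines are level and that cells which ignored ATP stay level throughout. Be wary of long τ values in dim or weak responders.

7. Take the median τ for each mouse and compare the logarithms between ages with Welch's t-test.

Finally, repeat the calculation with each b moved across its uncertainty. If the age difference disappears, these recordings cannot settle your question.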